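## DMAP costs signal in estradiol sulfonylation

When you sulfonylate estradiol for LC-MS/MS, replacing carbonate buffer with 4-dimethylaminopyridine (DMAP) costs about a third of the signal with dansyl chloride and more than half with pyridine-3-sulfonyl chloride. Use quinuclidine in acetonitrile instead. It gives about the same signal as the buffer without inorganic salts. Dropping the aqueous buffer also changes the solvent, so comparisons with it are not like-for-like, and solvent could contribute.

A co-derivatized isotopic internal standard corrects the calculated concentration, but it hides the loss and cannot restore sensitivity. At constant noise, halving the signal doubles the quantification limit.

Why quinuclidine beats DMAP is unknown. Quinuclidine, the stronger base in water, may deprotonate the phenol better. Alternatively, DMAP may tie up the reagent or suppress ionization.

## Running the reaction

These conditions work, though they are not necessarily optimal.

1. To the dried sample, add 20 µL of sulfonyl chloride at 2 mg/mL in acetonitrile.
2. Add 20 µL of quinuclidine at 1 mg/mL in acetonitrile.
3. Heat at 60 °C for 15 minutes, then evaporate the solvent.
4. With pyridine-3-sulfonyl chloride, make the permanently charged derivative by adding 500 µL of 20% (v/v) methyl iodide in acetonitrile. Heat at 80 °C for 30 minutes, then dry under nitrogen at 40 °C.
5. Dissolve the residue in 40 µL of mobile phase and inject 10 µL.

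## How far it holds

Quinuclidine's advantage holds for estradiol standards with these two sulfonyl chlorides. Dansylation with quinuclidine also works in serum extracts, though with the high background and interfering peaks common in dansyl assays.

Before relying on it with other phenols, other sulfonyl chlorides, hydrochloride reagents, or pyridine-3-sulfonyl chloride in extracts, compare absolute peak areas from equal amounts derivatized with quinuclidine and with buffer. If quinuclidine falls short, first try more base (enough to neutralize any HCl) or longer heating, then check for ion suppression by post-column infusion.

Carbonate buffer remains a good choice when salts are acceptable. DMAP is the right base for estradiol with the activated aryl fluoride MPDNP-F, where it gives nearly complete conversion and slightly more signal than quinuclidine. DMAP combined with N,N-diisopropylethylamine also promotes dansylation of various compounds, so the warning here concerns DMAP alone.

By default, to derivatize estradiol with either sulfonyl chloride without inorganic salts, use quinuclidine in acetonitrile at 60 °C for 15 minutes.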